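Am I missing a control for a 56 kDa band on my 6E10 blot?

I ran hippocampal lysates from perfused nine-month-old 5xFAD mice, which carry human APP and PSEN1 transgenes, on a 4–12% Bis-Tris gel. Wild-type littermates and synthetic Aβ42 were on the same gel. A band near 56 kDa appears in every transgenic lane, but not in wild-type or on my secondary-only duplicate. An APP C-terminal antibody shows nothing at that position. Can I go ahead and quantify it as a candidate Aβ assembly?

Best answer: Yes, your controls suit this model.

A band of that size needs an extra control when the mice express human tau as well as human APP, as 3xTg-AD mice do. Lysate from mice with mutant human tau alone can give a 6E10 band at about 55 kDa, possibly through cross-reaction with tau, although the evidence is thin and the source is unconfirmed. Wild-type mice cannot expose that problem because they lack both transgenes, so such experiments need a tau-only transgenic lane.

Your mice carry APP and PSEN1 and have no human tau, so that lane is unnecessary. The wild-type littermates show that the band depends on the transgenes, the secondary-only blot argues against IgG heavy chain, and the C-terminal blot argues against fragments that retain that end of APP.

Measure the band within the linear range, subtract local background and normalize to total protein. Keep the word "candidate" until you have checked, as usual, that an Aβ40 or Aβ42 end-specific antibody recovers it.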